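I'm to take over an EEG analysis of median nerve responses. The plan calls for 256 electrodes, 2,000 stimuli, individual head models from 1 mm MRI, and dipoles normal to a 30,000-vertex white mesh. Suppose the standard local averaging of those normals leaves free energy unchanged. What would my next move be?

I'd have compared two close versions of one assumption. If their predictions differ by less than the recording can reveal, they tie whether or not the assumption is good.

Averaged and full-resolution white normals both sit about 10° from the decimated ones. Neither helps in MEG, probably because it resolves only about 15°. EEG's limit could differ, but I might wrongly abandon orientation after barely varying it.

So I'll try links from white vertices to their pial counterparts, a change of about 25° that usually does help MEG. I need to keep the same vertices in both meshes, use the unit white-to-pial vectors, and rebuild the lead fields. To find my own limit, I'll simulate patches at our noise level, rotate dipoles in 7° steps, and note where free energy falls by 3. If the benefit carries over to EEG, links should beat plain normals by more than 3 on the real recordings.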